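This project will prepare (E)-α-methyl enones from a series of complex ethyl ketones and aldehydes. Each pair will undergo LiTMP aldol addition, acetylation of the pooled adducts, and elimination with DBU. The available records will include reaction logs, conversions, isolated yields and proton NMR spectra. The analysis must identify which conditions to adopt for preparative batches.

Compare enolization temperatures for each new ketone, and judge them by the E/Z ratio after elimination. Ranking by aldol yield alone assumes that all adducts converge on E, whereas enolization above −30 °C can leave around 25% Z.

1. Run a small reference reaction with 30 minutes at −78 °C and 20 minutes at −50 °C, recooling to −78 °C for aldehyde addition. Run a warmer counterpart with everything else unchanged.
2. Classify each run by its highest internal temperature during enolization, regardless of later cooling.
3. Carry both through identical acetylation and DBU steps, retaining all aldol diastereomers.
4. Calculate percent E as 100 × E/(E + Z) from the crude β-vinyl integrals. E normally lies downfield, and an NOE between the α-methyl and γ-protons confirms it.
5. Adopt conditions that combine full conversion with high E content, using the −50 °C hold as the default.

Evidence for the size of the effect is narrow. Treat 25% Z as only a planning figure for enals, and do not extend it to simpler ketones or other bases without checking.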